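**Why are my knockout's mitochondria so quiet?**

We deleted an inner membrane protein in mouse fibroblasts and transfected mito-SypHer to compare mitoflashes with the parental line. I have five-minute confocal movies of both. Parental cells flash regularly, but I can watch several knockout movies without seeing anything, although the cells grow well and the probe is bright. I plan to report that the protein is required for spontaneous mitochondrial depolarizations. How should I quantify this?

**Best answer**

You need new movies with TMRM in the same cells. A flash is the matrix pH response to a brief depolarization, so:

Flash frequency = depolarization frequency × coupling

Coupling is the fraction of depolarizations that produce a flash. A knockout can lose almost all coupling while depolarizing normally, as can happen without OPA1. No calibration of SypHer will distinguish that from having fewer depolarizations.

1. Load your fibroblasts with TMRM, starting at 20 nM. At 37°C, image SypHer at 488 nm and TMRM at 561 nm concurrently, at least once per second.
2. **Find events using only TMRM.** Mark abrupt, reversible losses beyond a threshold set from baseline noise, since there is no universal cutoff. Count each synchronous region once, then use SypHer to confirm that it stayed in focus.
3. Score an event as coupled if SypHer rises above noise in that region, starting within about one frame. Flashes typically peak in two seconds and last eight. The potential may recover later.
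4. For each cell, calculate depolarizations per minute and coupled events divided by all depolarizations. A cell without events has zero frequency and undefined coupling. Gather roughly 60–200 depolarizations per line over at least three experiments.
5. Report both measures. Changed frequency points to initiation, while changed coupling points to the pH response.

Both lines need polarized mitochondria, adequate TMRM signal and enough SypHer range. Check cell health too, because apoptotic stress lowers coupling before cytochrome c release. Re-express your protein and repeat both measurements, allowing for partial rescue. Low coupling alone would not establish a fusion defect or any other molecular cause.

Labs have had mixed results with this relationship, so verify that your untreated parental cells show about 90% coupling or better before interpreting the knockout.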